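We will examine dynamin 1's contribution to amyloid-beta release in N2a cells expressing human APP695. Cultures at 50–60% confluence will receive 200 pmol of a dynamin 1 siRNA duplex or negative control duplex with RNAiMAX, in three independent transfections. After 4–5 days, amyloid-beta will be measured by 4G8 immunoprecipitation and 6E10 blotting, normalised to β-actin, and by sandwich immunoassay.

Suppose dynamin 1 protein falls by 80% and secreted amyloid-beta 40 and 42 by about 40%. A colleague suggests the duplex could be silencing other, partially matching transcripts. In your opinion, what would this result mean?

Your colleague's mechanism is real, and a negative control duplex cannot test it because it has a different seed sequence. Dose matters too: 200 pmol is 100 nM in 2 mL, where seed effects are common, but 20 nM in 10 mL. Still, those effects are usually modest per transcript, and they would have to hit APP production, processing or secretion hard enough to remove 40% of the output. Meanwhile, your intended target is down 80%, and much amyloid-beta production depends on dynamin-mediated endocytosis. A partial fall in both peptides is what I'd expect with dynamin 2 still present.

Having fewer cells after four or five days could also lower secretion. That would require roughly 40% less cell material, which your actin normalisation should account for, provided it reflects the whole culture. Actin in lanes loaded with equal protein would not, so use total lysate protein in that case.

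I would read the result as evidence that dynamin 1 supports amyloid-beta production or release in these cells, most likely through endocytic trafficking. Off-target silencing is the less likely explanation, although one duplex cannot exclude it. Reproducing the fall with an unrelated duplex, or reversing it with siRNA-resistant dynamin 1, would answer your colleague.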